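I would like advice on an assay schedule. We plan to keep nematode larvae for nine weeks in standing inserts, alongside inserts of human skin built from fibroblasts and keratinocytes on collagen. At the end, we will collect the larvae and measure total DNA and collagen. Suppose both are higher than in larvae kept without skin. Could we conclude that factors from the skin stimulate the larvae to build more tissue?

Those totals would not be enough. Larvae cultured this way can become embedded in cells and matrix within their own insert, apparently without harm. Your assays would count that material along with the larvae, and its presence would also undo the argument that only dissolved factors were involved. Because outcomes vary across labs, find out what happens in your hands.

First, give both skin cell types a stable genetic label absent from the larvae. Next, set up larvae beside the labelled skin, and others beside cell-free gel in separate wells. Keep handling identical for the full nine weeks. Most importantly, image the larvae for the label before digesting anything. If those beside skin carry labelled cells, separation has failed, and you cannot assign the extra DNA or collagen to them.

Should that happen, the first thing to try for the soluble question is giving filtered skin medium to separately housed larvae. It keeps skin cells out, but loses two-way signalling and possibly unstable factors. Book the imaging ahead of the harvest, and let it decide how you describe the totals.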